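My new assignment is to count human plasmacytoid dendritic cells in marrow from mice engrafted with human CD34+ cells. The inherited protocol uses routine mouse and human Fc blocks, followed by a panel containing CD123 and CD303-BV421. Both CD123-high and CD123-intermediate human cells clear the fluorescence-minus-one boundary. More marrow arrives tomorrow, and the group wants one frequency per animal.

That boundary cannot expose nonspecific binding by an omitted antibody. Intermediate cells may capture anti-CD303 despite routine blocking, probably through CD64. Keeping the mouse block throughout, I will compare our protocol with human IgG plus TruStain FcX, starting at 2.5 µL each in 50 µL for 15 minutes at room temperature, then staining unwashed. If intermediate signal disappears while CD123-high staining holds, only the latter cells count. Surviving intermediate signal needs a CLEC4C mRNA check. The evidence comes from limited culture work, so I must verify this in marrow.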